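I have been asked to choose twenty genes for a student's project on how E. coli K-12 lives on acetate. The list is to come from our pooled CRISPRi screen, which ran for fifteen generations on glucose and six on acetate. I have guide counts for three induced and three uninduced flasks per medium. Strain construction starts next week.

My shortlist depends on a fair comparison between six generations and fifteen. Dividing log2 fold changes by generations assumes steady depletion, but a guide stalling at −6 in both media would score −1 on acetate and −0.4 on glucose. The student could spend months on ordinary essential genes.

I'll plot glucose against acetate fold changes. A straight line of slope 2.5 would justify dividing. Otherwise, I'll estimate each strain's doublings as n = m + log2((x + 0.5)/b), where m is culture generations, x is induced counts per million, and b is that medium's uninduced mean, omitting sparse guides. I'll align all six induced samples together with limma's cyclic LOESS, giving n*, then rebuild counts as b × 2^(n* − m), restore read totals and round. Uninduced counts stay untouched.

Before fitting ~ condition * exposure in DESeq2, I'll replot. Exposure means generations of induction if the slope is 2.5, or induction status if it is near one.

I'll shortlist from the interaction hits. This correction hasn't been benchmarked, so individual growth curves should be the student's first experiment.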